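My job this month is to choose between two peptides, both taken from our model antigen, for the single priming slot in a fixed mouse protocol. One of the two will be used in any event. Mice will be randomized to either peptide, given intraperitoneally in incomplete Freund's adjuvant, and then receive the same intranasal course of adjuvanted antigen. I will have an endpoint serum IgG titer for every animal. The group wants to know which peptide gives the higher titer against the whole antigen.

Peptide priming followed by nasal protein makes me think about the baseline. At least one unrelated control peptide lowers the eventual titer about threefold in mice, so a test peptide with no effect can look like an enhancer beside it. Whenever the claim is that priming raised the titer, an adjuvant-only group has to go through the whole regimen.

Am I making that claim? No. Both peptides are candidates, one will be used regardless, and I am asked only for their order. Neither is standing in for an unprimed animal. If I subtracted an adjuvant-only mean from each group's mean log titer, it would cancel when I took the difference. The winner might help more or hinder less, and I would pick it either way.

The ordinary direct comparison is therefore right, and these are my steps.

1. I'll keep the random allocation and run both groups together, with the same antigen preparation and bleed schedule.

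2. I'll code the sera and spread both groups across the ELISA plates, using whole antigen as the coating and one endpoint definition throughout. Titers against the peptides themselves would answer a different question.

3. I'll take the base-ten log of each mouse's final titer and compare the groups with a two-sample t test, obtaining a confidence interval for the difference in means.

4. I'll raise ten to the power of that difference and of its limits. That gives the ratio of geometric mean titers and its interval.

5. If the interval excludes one, I'll name the higher peptide. If it includes one, I'll say the ranking is unresolved and show how large a difference remains plausible.

My report will describe one peptide relative to the other, without saying that either improves on no priming. I'm going ahead with the two groups as planned.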